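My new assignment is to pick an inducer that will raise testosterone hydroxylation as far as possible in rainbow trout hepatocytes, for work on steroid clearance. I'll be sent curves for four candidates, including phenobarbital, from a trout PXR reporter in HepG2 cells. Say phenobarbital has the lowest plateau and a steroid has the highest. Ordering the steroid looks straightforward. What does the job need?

I need enzyme data before I order. A PXR reporter in human cells can get inducing concentrations about right while misordering the maxima in fish hepatocytes. That happens with zebrafish, and whether trout share it is unsettled, so I'll measure directly.

I'll start each range from its reporter curve, extend phenobarbital to about 3 mM so I don't dismiss it too early, and expose trout hepatocytes for 48 hours alongside vehicle and viability controls. Whichever candidate produces the greatest maximal hydroxylation there gets my recommendation.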